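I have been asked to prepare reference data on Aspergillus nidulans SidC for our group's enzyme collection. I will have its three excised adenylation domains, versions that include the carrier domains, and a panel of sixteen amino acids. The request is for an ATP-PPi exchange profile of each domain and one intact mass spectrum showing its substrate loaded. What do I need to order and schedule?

Exchange will serve for the first and third domains. The second is functional but gives no exchange signal in vitro, so I would end up cataloguing a good protein as dead. It needs hydroxylamine trapping, which depends only on forward adenylation.

For each amino acid I'll combine 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate with 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0. After 16 h at 30 °C, I'll add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, spin at 17,000g for 5 min, and read 200 µL at 540 nm against blanks.

One spectrum won't do either. Given excess glycine, module two attaches several residues within minutes and hides the 57 Da shift. Giving 100 µM holo protein two equivalents each of glycine and ATP, with magnesium, for 10 min at 25 °C largely restores it. That understates chain building, so I also need 1 mM glycine with 5 mM ATP.

I'll order hydroxylamine and ferric chloride today and reserve two MS runs per module.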